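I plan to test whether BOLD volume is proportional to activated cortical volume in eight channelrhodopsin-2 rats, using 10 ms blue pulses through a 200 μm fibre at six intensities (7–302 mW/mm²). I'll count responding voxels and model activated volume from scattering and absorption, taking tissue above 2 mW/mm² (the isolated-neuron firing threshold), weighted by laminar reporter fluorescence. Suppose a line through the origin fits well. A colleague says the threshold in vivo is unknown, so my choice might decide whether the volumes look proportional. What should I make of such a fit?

The 2 mW/mm² figure comes from isolated neurons and assumes comparable expression and excitability. Anaesthetised cortex has variable expression, inhibition and synaptic input, so its effective threshold could differ severalfold.

What matters is whether that changes the shape of the relationship. Modelled volume depends on tip intensity divided by threshold. Where spreading and scattering dominate, volume follows roughly a power of that ratio, so changing the threshold multiplies all six volumes by nearly the same factor. The slope changes, but proportionality survives.

Absorption and laminar boundaries make this scaling imperfect, and a threshold approaching 7 mW/mm² would collapse the lowest volume towards zero. However, that point already lies near the origin, while the brighter settings exceed the threshold many times over. Substantial distortion would probably require a threshold of tens of mW/mm², which clear responses at the dimmest settings would argue against.

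A good fit therefore supports approximate proportionality between BOLD volume and modelled, directly activated volume over this range, and the threshold choice is unlikely to have created it. Refitting at roughly 0.5, 1 and 4 mW/mm² and inspecting residuals would answer the colleague. The slope remains threshold-dependent and should not be read as an absolute ratio of vascular to neural territory.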